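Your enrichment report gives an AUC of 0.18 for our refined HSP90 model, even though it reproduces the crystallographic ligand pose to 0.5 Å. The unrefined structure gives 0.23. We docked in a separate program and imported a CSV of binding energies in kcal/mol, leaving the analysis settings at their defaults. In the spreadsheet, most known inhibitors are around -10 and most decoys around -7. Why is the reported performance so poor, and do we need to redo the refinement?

The analysis is almost certainly ranking your scores backwards, and nothing here suggests that you need to redo the refinement. More negative binding energies are better, so inhibitors around -10 and decoys around -7 should give an AUC well above 0.5. A value of 0.18 is what you would expect from good separation with a default that treats higher scores as better.

Set the score direction to lower is better and rerun the analysis. If you cannot find that option, multiply the energies by -1 and import the CSV again, but do only one of the two. Reversing the ranking gives one minus the original AUC, so you should get 0.82 for the refined model and 0.77 for the unrefined structure. No redocking is needed. Regenerate the enrichment factors too, since the current ones describe the wrong end of the list.

For a quick check, sort the spreadsheet with the most negative energies first and compare it with the report's top compounds. If the report starts with your weakest scorers, the diagnosis is confirmed. If the order is already right, check whether the active and decoy labels were swapped on import, which produces the same inversion. Failing that, confirm that the energy column was selected and read as numbers. It is also worth keeping just one best score per compound and placing failed dockings last, since extra poses and missing values can distort the result.

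An AUC of 0.82 with a 0.5 Å pose is a good basis for screening, although the gain of 0.05 could be noise if you have only a few dozen inhibitors. To choose between the receptors, compare enrichment in the top 1% to 5% and bootstrap the difference on the same compounds, leaving out any used in refinement. If the refined model does at least as well, go ahead with it.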